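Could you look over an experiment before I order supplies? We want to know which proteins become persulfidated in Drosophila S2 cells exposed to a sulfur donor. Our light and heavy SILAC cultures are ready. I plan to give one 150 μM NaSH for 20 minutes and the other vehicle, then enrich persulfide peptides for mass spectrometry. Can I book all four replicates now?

Your ratios will compare treated cells with controls that already contain many persulfides, so identifications alone cannot show induction. A brief NaSH pulse can leave almost no sites measurably increased, even where polysulfide or hours of slow-release donor raises most.

Before booking, pilot NaSH against vehicle in your S2 assay, alongside 200 μM Na₂S₄ for 30 minutes. If only this polysulfide shifts the ratios, use it for mapping. If neither does, troubleshoot.

Check rather than assume, because labs disagree. Sulfide salts can raise total persulfidation in other cells over 1 to 24 hours, and the reason for the difference is untested.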